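Sorting plasma by size is meant to reveal which protein carries a drug. A fatty-acid-linked oligonucleotide emerges where albumin does, yet can stay there when albumin is absent, possibly because scarcer proteins of similar size bind it.

Blots of brain extract pose a similar problem. Secreted amyloid precursor protein runs almost level with its full-length form, so an antibody recognising both overstates secretion. In each case, a shared position gets the name of its expected occupant.

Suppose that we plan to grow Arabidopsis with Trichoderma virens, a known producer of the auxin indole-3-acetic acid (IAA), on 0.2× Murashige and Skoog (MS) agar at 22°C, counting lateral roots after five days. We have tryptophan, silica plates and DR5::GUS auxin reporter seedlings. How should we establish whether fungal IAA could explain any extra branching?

A silica plate also sorts a mixture along one axis, where different molecules can stop together. IAA, like albumin, is the expected occupant, and could be credited with another metabolite's spot. Here, though, a stain helps tell them apart.

The analogy cannot predict a further fact. For unknown reasons, established producers can yield no detectable IAA in dilute MS, even with tryptophan, while still stimulating branching. Therefore grow the fungus in both liquid 0.2× MS and potato dextrose broth for 48 hours, then for another 48 with or without 10 mM tryptophan. Extract the acidified filtrates with ethyl acetate, run them beside IAA, and stain with van Urk and Salkowski reagents. Require matching position, matching colour and strengthening with tryptophan, then test each extract on reporter seedlings for 24 hours. If only broth passes, production in the plant assay remains unsupported.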